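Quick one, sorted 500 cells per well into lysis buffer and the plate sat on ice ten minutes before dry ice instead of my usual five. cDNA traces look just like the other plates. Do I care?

No, carry on and use the plate. Five extra minutes on ice in lysis buffer is well within normal handling, and the cold, together with the RNase inhibitor or denaturant in the buffer, protects the RNA.

Meaningful degradation would show up as lower cDNA yield or a shift towards shorter fragments, so your matching traces are the check that matters. Make the libraries alongside the others and pool them as usual.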